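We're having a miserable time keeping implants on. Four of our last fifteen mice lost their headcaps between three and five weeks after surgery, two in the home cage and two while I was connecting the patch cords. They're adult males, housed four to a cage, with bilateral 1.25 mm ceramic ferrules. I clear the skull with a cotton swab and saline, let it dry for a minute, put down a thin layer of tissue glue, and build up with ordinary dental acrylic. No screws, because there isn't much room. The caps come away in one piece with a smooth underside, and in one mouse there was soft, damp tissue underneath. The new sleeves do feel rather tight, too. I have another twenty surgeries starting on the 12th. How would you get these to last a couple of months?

Your cement most likely isn't bonding to the skull. A smooth underside and damp tissue suggest leftover periosteum or moisture, and ordinary acrylic barely adheres to bone, so everything depends on tissue glue that weakens over weeks. Tight sleeves then finish the job. I'd replace the glue with an adhesive cement such as C&B Metabond or Super-Bond, which usually holds for months without screws.

For the next twenty:

- Scrape off all the periosteum over a generous area. Swab briefly with 3% hydrogen peroxide, rinse, and crosshatch the bone with a scalpel.
- Stop all bleeding and dry with air until the skull is matte.
- Etch with the kit's dentin activator for 10 to 30 seconds, according to its instructions, then rinse and dry before drilling.
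- Mix the cement in a chilled dish and cover all exposed bone and the roughened ferrule bases. Allow 5 to 10 minutes before releasing the holders.
- Build a low, smooth acrylic cap, keeping it off skin and muscle and leaving about 4 mm of ferrule clear.

Try the new sleeves against an old one on a spare ferrule. If they need more force, replace them or use magnetic or quick-release connectors. When connecting, hold the cap itself so the skull takes no load, and ease the sleeve on with a slight twist.

If you kept the failed caps, look at them under a dissecting scope. A clean glue surface supports poor bonding, while pus, odor or pitted bone in the mouse suggests infection and calls for a review of asepsis with your vet. Check the remaining eleven for rocking or discharge too. I'd keep group housing unless you see fighting or chewing, but remove hoppers or shelters that catch ferrules.

Before the 12th, practice on a cadaver and tug the cured cap. If you can't get Metabond, OptiBond with light-cured flowable composite also works well. Should caps still loosen, one small screw usually fits in the interparietal bone behind lambda.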